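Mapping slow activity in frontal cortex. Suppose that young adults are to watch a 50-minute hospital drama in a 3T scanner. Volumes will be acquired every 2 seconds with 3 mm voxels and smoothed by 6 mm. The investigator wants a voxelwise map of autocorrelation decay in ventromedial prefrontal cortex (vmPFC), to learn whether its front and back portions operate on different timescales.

Most analysts would first map decay times and trust the long ones, reasoning that signal loss can only shorten them. That reasoning holds for added white noise. Under these scanning conditions, however, vmPFC voxels with lower temporal signal-to-noise ratio (tSNR) tend to stay autocorrelated longer. Susceptibility effects near the sinuses are one possible explanation, and slower cortex is another. Laboratories differ in what they find, so the direction must be measured in each dataset.

Fit a·exp(−bt) + c to each voxel's autocorrelation out to 100 seconds and record when the fit reaches 0.1, flagging any that never do. Obtain tSNR by dividing the mean before denoising by the temporal standard deviation. Plot one against the other for each participant.

A flat relation needs no adjustment, while a positive one warns of possibly shortened estimates. For a consistently negative relation, regress decay time on tSNR across vmPFC voxels. Because regression can discard real variation, present adjusted and unadjusted maps together, and accept a front-to-back difference when both display it.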